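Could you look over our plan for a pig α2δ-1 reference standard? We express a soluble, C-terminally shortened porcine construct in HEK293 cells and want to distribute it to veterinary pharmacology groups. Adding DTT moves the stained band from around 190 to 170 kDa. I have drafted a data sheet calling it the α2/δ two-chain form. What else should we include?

The usual approach is to read faster migration as a lost chain, but soluble human α2δ-1 can shift this far while mostly uncleaved. Similar porcine constructs also tend to escape cleavage, so hold that description until you have tested yours.

Blot it with and without DTT, using an antibody that recognises pig δ. Also obtain intact masses for reduced and unreduced aliquots. Call it two-chain only if reduction removes both δ signal and the corresponding mass from the main species. If both remain, label it mostly uncleaved. Until then, list the apparent sizes with processing unconfirmed.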